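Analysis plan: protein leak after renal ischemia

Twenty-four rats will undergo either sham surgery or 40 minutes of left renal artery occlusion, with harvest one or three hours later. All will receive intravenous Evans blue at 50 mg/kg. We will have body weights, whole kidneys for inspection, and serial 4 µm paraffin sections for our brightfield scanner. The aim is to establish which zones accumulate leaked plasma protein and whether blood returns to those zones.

The primary outcome will be the percentage of tubules positive by albumin immunohistochemistry. We will not score blue tubules, because leaked dye can be invisible in thin paraffin sections even from a dark blue kidney. That score could approach zero despite widespread leak. The evidence for this is limited and qualitative, so we will compare adjacent immunostained and unstained sections.

**Injection and harvest.** Dye will be given five minutes before unclamping, and at the matching time in shams. Each kidney will be weighed, bisected and photographed. We will record parenchymal color and calculate 100 × kidney weight / body weight.

**Staining.** After antigen retrieval and peroxidase quenching, sections will receive rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Peroxidase-conjugated secondary will follow at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one. Retrieval and dilution will be adjusted until shams show only light staining of vessels and small tubular droplets. Injured tissue will also have no-primary and DAB-only controls, since hemoglobin develops DAB by itself.

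**Scoring.** A tubule will count as positive if it has brown luminal contents or diffusely brown cytoplasm. Vessel contents and small reabsorption droplets will be excluded. We will report 100 × positive tubules / tubules examined for cortex, corticomedullary boundary and medulla.

**Blood return.** On the unstained section, blue red cells will indicate blood that entered during reperfusion, and unstained cells will indicate blood already present. Distended vessels packed with blue cells will suggest trapping. Unstained glomeruli and capillaries will suggest failed reflow, with no inference about their barrier.

**Interpretation.** Albumin scores should agree with gross color and weight gain, and any mismatch will prompt a review of the staining controls. We will not infer when albumin arrived or whether it crossed glomerular or peritubular capillaries.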